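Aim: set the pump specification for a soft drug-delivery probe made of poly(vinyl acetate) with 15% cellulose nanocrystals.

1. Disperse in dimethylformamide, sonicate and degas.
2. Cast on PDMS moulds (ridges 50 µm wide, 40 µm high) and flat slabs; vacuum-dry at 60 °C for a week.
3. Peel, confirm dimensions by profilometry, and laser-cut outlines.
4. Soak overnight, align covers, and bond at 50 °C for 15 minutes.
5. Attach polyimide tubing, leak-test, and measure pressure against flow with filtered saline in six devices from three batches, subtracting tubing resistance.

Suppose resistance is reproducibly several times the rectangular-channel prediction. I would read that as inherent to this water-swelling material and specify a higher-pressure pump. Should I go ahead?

Your prediction uses dimensions measured before soaking and bonding, so it matters what those steps do to the channel. The soak does more than prepare the surfaces. Water plasticises poly(vinyl acetate), lowering its glass transition to roughly room temperature, and weakens the hydrogen-bonded nanocrystal network that stiffens it. At 50 °C, the softness that lets the cover bond could also let it sag and the walls creep inward. As a rough estimate, reducing the height from 40 to 25 µm would triple the resistance. Identical processing could reproduce that deformation in all six devices, and they would still pass a leak test.

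Swelling could contribute, but it is not a sufficient explanation by default. A freely and uniformly swelling body enlarges its holes along with everything else. Narrowing requires constraint or uneven swelling, and your cover and base are the same material, already soaked before joining.

The PDMS could transfer silicone oligomers during a week of warm contact, making the walls more likely to trap air. That is possible, although bubbles would usually give erratic resistance that changes with flushing. Residual dimethylformamide should be low after prolonged drying and soaking, and the solvent swells PDMS only slightly. Filtration and subtraction of the tubing resistance make particles and external plumbing unlikely explanations.

If the lumen is partly collapsed, a stronger pump would be compensating for a fabrication defect, while putting more stress on a soft bond and the tubing joint.

I would hold off on the pump specification and make one check. Image the hydrated channel cross-section along its length, including the inlet, after soaking and again after bonding, then recalculate the resistance from those dimensions. Narrowing that appears after bonding calls for gentler bonding, whereas narrowing from soaking alone would support your reading. I think bonding deformation is the likelier cause, and I am confident that reproducibility alone cannot show the resistance is inherent.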